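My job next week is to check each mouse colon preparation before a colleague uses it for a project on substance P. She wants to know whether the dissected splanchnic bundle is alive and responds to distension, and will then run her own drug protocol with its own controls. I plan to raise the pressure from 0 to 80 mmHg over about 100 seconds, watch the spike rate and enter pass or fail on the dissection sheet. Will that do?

The mention of substance P makes me pause. In unsensitised mouse colon, neither aprepitant nor cromolyn detectably lowers firing on a ramp this short, though each takes about a third off the response to a slow ramp to 120 mmHg. Anyone judging such a drug by my ramp could wrongly discard it.

My entry on the sheet, however, says only that the bundle is alive and mechanosensitive. No drug is being judged, and no conclusion about the peptide rests on it. Vigorous firing that follows the pressure is exactly the evidence I need, whichever transmitters contribute. A slow fill would take longer without improving that answer.

I will let the recording settle, note the resting activity, run the ramp and look for a clear rise in spikes that subsides when the pressure is released. If the bundle stays silent, I will check the electrode seal and the dissection. If it fires briskly, I will mark it as a pass and hand it over.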